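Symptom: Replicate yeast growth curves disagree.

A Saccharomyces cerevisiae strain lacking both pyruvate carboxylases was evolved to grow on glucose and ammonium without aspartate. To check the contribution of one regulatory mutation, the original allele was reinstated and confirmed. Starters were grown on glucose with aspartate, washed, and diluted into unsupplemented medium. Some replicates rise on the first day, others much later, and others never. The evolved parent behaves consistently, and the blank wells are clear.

Likely cause: The starters may have accumulated suppressors. Aspartate permits growth, but cells that regain better use of glucose can still gain ground. Extra washes cannot remove them, and averaging the curves disguises them as partial growth.

Remedy: Remake the starters without glucose. Keep the aspartate and try a carbon source that reaches glycolysis by another route, such as galactose if the strain uses it. This is an unvalidated candidate that might favor the same bypass. Test a few media in parallel, and adopt the one with the least escape that also grows both strains and preserves the parent's phenotype.

Return to the earliest stock, streak on that medium, and pick about eight verified colonies into separate starters. Handle the parent likewise. Wash three times in carbon-free medium, then inoculate glucose medium with and without aspartate. Inspect individual curves for at least five days.

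Confirmation: Revertants that grow only with aspartate, while the parent grows without it, support a requirement for the mutation. Wherever unsupplemented revertants grow, sequence the complete restored gene. If it is unchanged, retest isolates and sequence their genomes.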